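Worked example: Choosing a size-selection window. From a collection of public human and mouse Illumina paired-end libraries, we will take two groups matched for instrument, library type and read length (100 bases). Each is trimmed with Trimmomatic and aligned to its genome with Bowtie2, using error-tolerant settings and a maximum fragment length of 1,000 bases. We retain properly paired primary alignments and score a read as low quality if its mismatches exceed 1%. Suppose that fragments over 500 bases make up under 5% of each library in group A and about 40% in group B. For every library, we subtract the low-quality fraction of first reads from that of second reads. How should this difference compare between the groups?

We expect a larger difference in group B. Long fragments form more diffuse clusters and tend to regenerate less well before the second read, which then has weaker signal and more miscalls.

Since Bowtie2 supplies both lengths and mismatches, could it manufacture this link? It would have to add mismatches specifically to second reads of long fragments. However, it scores both mates by the same rules, and mapping difficulties shared by the mates largely cancel in our subtraction. The 1,000-base limit admits long pairs, and losing the worst reads would, if anything, shrink the contrast.

The expectation holds: group B should show the greater excess of low-quality second reads.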